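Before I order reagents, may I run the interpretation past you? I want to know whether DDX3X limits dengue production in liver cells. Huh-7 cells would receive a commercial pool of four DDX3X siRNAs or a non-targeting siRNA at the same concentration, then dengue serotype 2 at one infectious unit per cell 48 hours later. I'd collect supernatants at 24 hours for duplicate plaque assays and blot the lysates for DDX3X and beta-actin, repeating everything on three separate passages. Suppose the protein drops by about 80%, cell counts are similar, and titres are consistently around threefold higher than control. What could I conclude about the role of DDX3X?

Knockdown followed by plaque assay is best established for non-essential host factors in readily transfected, permissive cells. It assumes that the protein can be depleted without disabling the culture and that the siRNAs act mainly on their target. Huh-7 cells transfect well and support dengue, and 24 hours captures early virus release. DDX3X does contribute to translation and growth, so its loss could impair the cells. However, explaining a threefold rise through cell number would require roughly three times as many producing cells, which the counts exclude, and poor health would more often lower yield.

Specificity is the less secure assumption. Each siRNA can repress transcripts with partial seed matches, and neither a non-targeting control nor repeated passages would reveal this. To account for the result, such repression would have to relieve enough restriction to triple output. That is possible, but pooling reduces each sequence's dose, and incidental effects on any one gene are usually modest. An 80% loss of a helicase involved in RNA handling and antiviral responses is the likelier cause, although off-target effects remain worth one direct check.

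Any mechanistic reading also depends on the cells having the pathway invoked. Huh-7 cells mount relatively weak interferon responses, so the result should not automatically be attributed to DDX3X's role in interferon induction. This limits the explanation without undermining the titre difference.

The result would therefore support the conclusion that DDX3X modestly limits infectious dengue 2 production in Huh-7 cells at 24 hours, with depletion raising yield about threefold. It would not identify the affected step, show direct action on the virus or establish the same role in primary hepatocytes. The plan is sound, and adding the four individual siRNAs to the order would allow firmer attribution if at least two reproduce the effect, as would rescue with siRNA-resistant DDX3X.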